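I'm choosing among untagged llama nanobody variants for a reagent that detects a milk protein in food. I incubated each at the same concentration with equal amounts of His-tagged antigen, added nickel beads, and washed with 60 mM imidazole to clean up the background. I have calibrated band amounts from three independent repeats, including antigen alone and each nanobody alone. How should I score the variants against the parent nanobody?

Your score should be (variant with antigen − variant alone) / (parent with antigen − parent alone), using nanobody amounts from equal fractions of eluate.

Resist correcting each lane by its antigen band. Such a stringent wash can remove antigen, and nanobody binding might help retain it. That correction would then erase part of a strong binder's advantage and flatter weak candidates.

Show antigen recovery in its own panel. It qualifies as a loading control only if, across your repeats, it matches the antigen-alone lane regardless of nanobody.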